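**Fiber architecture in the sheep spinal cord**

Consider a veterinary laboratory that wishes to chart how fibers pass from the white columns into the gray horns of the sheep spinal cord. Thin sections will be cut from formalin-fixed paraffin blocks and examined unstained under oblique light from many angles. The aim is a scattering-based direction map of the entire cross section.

Removing paraffin can remove a tissue's directional signal. In at least some thin human brain sections, both gray and white matter are measurable in wax, whereas only white matter is measurable after xylene. Routine staining reverses this loss to some degree, so stained slides can remain useful. Whether sheep cord behaves alike should be established by imaging one section before and after dewaxing, with attention to the horns. Meanwhile, acquire all maps before the wax is dissolved, and choose a separate, briefer exposure for these much brighter specimens.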